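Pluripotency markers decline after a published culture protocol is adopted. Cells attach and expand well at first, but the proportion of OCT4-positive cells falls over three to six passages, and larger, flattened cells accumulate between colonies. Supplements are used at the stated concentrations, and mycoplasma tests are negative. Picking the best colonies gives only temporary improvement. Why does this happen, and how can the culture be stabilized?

Most likely, the protocol's signaling balance doesn't suit your line, so differentiated cells keep arising however well you pick. Test these causes side by side using an early vial:

1. The doses need adjusting. Try half and double the main growth factor and inhibitor, separately.

2. The supplements have lost activity. Use fresh lots, feed daily, and avoid repeatedly warming the medium.

3. Passaging favors differentiated cells. Split earlier as clumps, leaving the stickier flat cells behind.

4. The matrix or feeders are inadequate. Try another lot or density.

Measure the OCT4-positive fraction against an unchanged control, then bank cells from whichever condition holds for six passages. If none does, return to your previous conditions, check the karyotype, and request the authors' line as a control.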